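Morpholinos are synthetic molecules used to make cells leave a chosen segment out of an RNA. In flat cultures they work within days, but in mature lab-grown retina their effect can build for weeks, possibly because entry and RNA turnover are slow. An early assay makes a useful molecule look ineffective.

Immunologists face a similar difficulty when growing dendritic cells, a type of immune cell, from mouse marrow. One kind of progenitor delivers by the customary one-week harvest. Another seems barren then, yet peaks in the third week, probably because it has several stages to pass through.

In each case, a timetable suited to quick material records slower material as a failure.

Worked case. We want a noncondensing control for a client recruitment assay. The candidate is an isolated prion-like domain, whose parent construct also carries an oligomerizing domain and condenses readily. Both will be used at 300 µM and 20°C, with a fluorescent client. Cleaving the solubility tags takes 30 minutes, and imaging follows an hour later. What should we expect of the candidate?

The candidate is being judged on a schedule that suits its stronger parent, and a process still in its lag looks just like one that will never begin. The parent corresponds to the flat culture or the early progenitor, and the isolated domain to the retina or the late progenitor. Expect a clear well, which could wrongly qualify the domain as unable to condense.

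The analogies cannot tell us how long to wait. Weakly interacting prion-like proteins are known to remain clear for as much as 10–12 hours after complete cleavage, even at concentrations that eventually give droplets, probably because nucleation is slow. Seal both samples immediately after adding protease, hold them at 20°C, and compare them at one common time of at least 12 hours. Look again at 24 hours, and accept the control only for the concentration and duration over which it stays clear.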